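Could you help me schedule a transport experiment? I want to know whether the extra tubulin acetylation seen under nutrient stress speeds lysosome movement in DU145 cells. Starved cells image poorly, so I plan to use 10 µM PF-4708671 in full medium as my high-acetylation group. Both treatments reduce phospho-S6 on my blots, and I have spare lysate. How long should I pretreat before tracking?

Hold off on booking the microscope, because your intended high-acetylation group will probably have less acetylation than vehicle, and longer pretreatment should widen that gap. Starvation removes phosphate from S6K1 at Thr389, while PF-4708671 makes it accumulate even as catalysis stops. The dephosphorylated protein may be what sustains acetylation, so matching phospho-S6 bands do not make these treatments substitutes.

1. Probe your spare lysate for phospho-Thr389, total S6K1, acetylated tubulin and total α-tubulin.
2. Express acetylated over total tubulin relative to each matched control. Expect starvation above one with reduced phospho-Thr389, and drug below one with increased phospho-Thr389.
3. Repeat at several times around three hours. Evidence for the decrease is limited, and its size in DU145 needs measuring.
4. Build your high group from a milder starvation that permits imaging, and verify its acetylation by blot.
5. Keep the drug only as a separately labeled condition.

Otherwise, you could read the relationship between acetylation and speed backward. Either treatment may also affect transport by other routes.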